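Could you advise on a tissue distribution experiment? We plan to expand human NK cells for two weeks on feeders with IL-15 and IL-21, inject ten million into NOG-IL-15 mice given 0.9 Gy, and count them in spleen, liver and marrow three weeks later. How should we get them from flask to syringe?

Start with their last few days in the flask, because a state acquired in culture can outlast the culture. Protein-producing yeast held longer in slow continuous growth can survive a later shift to near-zero growth less well, though nobody knows why.

Your cells' history is prolonged stimulation. Transferred directly, they can cause weight loss within 24–48 hours, probably through lingering activation. With some donors it is severe enough to cost you mice before tissue collection.

A harvest wash leaves them activated, so rest them. Two to four days before injection, wash and reseed at about one million per mL in RPMI with 10% serum, adding no further cytokines. Limited evidence suggests that this prevents weight loss and IFN-γ release without reducing engraftment. Confirm that CD69 falls while viability holds, and pilot each donor with daily weighing.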